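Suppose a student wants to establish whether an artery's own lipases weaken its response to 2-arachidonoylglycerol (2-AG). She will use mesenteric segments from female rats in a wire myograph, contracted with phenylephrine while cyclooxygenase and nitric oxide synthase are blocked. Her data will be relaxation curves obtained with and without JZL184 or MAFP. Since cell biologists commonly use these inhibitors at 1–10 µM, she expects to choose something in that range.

Question 1. What concentration should she choose, and why?

She should choose 300 nM JZL184 or 30 nM MAFP. Each is sufficient to enhance relaxation to 2-AG in these arteries by protecting it from rapid breakdown. Above those levels, the inhibitors may relax the vessel themselves, for reasons that are unknown. A force transducer cannot tell which compound caused a fall in tension, so a micromolar dose could create apparent potentiation. It could also remove so much contraction that further relaxation is hard to measure.

Question 2. How can she tell whether her chosen concentration disturbs tone?

The size and threshold of that effect have not been established, so she should check directly before collecting curves. She contracts two segments, adds inhibitor alone to one and adds matched vehicle to the other. She follows both through the 40-minute incubation and the time needed for an entire curve, and repeats this in a few pairs. The vehicle segment shows how much the contraction fades anyway. If the inhibitor segment fades further, she lowers the concentration and retests. If it holds equally well, the confound is absent at that concentration.

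Question 3. How should she then run and interpret the experiment?

She incubates fresh segments for 40 minutes with inhibitor or vehicle. With a stable contraction established, she adds 2-AG cumulatively from 1 nM to 10 µM. Percentage relaxation is 100 × (tone before 2-AG − current tone) / tone before 2-AG, with tone measured above the resting baseline. She plots this against log concentration and compares the areas under the curves. She treats other segments in the same way with anandamide, whose effect these low doses do not enhance. If the area increases for 2-AG and stays unchanged for anandamide, she should conclude that breakdown was limiting the response to 2-AG.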